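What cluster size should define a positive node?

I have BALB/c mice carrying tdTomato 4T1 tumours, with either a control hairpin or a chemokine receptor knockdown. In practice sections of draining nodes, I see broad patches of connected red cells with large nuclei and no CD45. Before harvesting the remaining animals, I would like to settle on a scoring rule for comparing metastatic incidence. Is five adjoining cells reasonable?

Stain for CD21/35 and IgD and remove follicular dendritic cell (FDC) signal before applying any cutoff. FDCs hold tumour-derived tdTomato in B-cell follicles even in nodes without metastases. They have large nuclei, lack CD45 and form connected networks, so they fit your description and would pass a five-cell rule. Counting them in both arms would make the knockdown look more like the control.

1. Harvest at a common primary tumour size, noting weight and days since implantation. Harvesting on one date mixes up growth and spread.
2. Fix the nodes and cut cryosections at three or more separated levels. Go through the entire node if tiny deposits matter.
3. Image native tdTomato with DAPI, CD21/35 for FDCs and IgD for follicle outlines. Stain neighbouring sections for CD169 and LYVE-1 to show sinus macrophages and lymphatics.
4. Reject red meshwork that tracks bright CD21/35, along with red specks inside macrophages.
5. With the slides coded, accept only intact, nucleated cells that have red throughout their cytoplasm and lack those markers. Look especially in the subcapsular sinus, and take confocal z-stacks of candidates beside follicles. Avoid podoplanin as an exclusion marker, since metastatic cells can switch it on.
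6. Call each mouse positive or negative by a cutoff chosen beforehand. Percentage burden is 100 × summed confirmed tumour area / summed node area.

Afterwards, revisit any positive node whose signal is entirely follicular. Large nodes and germinal centres are not proof of spread. Tumour-free mice have no reporter to transfer, so a poorly metastatic labelled tumour makes a more informative control.

Support for this approach is limited to tdTomato in one mammary model, with no established false-positive rate or best section spacing. Record the FDC-associated area separately to see how much it matters in your mice.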